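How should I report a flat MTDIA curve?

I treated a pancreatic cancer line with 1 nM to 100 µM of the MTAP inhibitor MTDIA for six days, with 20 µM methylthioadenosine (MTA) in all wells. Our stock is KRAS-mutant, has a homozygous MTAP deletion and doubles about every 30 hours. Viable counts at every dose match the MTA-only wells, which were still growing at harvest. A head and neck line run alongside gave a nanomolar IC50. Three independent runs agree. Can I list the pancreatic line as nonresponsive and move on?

**Best answer:** Yes. Your line has a homozygous MTAP deletion, so it lacks the enzyme that MTDIA inhibits, and a flat curve is the expected result.

Six days would be too short for that conclusion in cells that express MTAP. Such cells can appear untouched beside a working positive control and still reach a nanomolar IC50 by day 12, possibly because they raise MTAP levels at first. They need about 12 days with added MTA before being ruled out. That delayed response still requires an enzyme to inhibit, however. Your cells have none to block and no gene from which to make more, so another week would have no hidden on-target effect to reveal.

Finish the analysis in the ordinary way.

1. Within each run, divide the mean viable count at each dose by the mean count in the MTA-only wells. This separates the inhibitor's effect from any effect of the supplement.
2. Plot those ratios against dose on a logarithmic axis, showing the mean and spread of your three runs.
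3. Confirm that the ratio never falls to 0.5, and report the absolute IC50 as greater than your highest dose. Do not force a sigmoid through flat data, because the extrapolated value would be meaningless.
4. Show the head and neck curve alongside it as evidence that the compound was active.
5. State the conditions and genotype. You could write, "The IC50 exceeded 100 µM after six days with 20 µM MTA in this MTAP-deleted line."

You can then drop the line from your candidates. If it appears in a later figure, label it as lacking the target, so that readers do not mistake it for a line that has MTAP and tolerates its inhibition.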